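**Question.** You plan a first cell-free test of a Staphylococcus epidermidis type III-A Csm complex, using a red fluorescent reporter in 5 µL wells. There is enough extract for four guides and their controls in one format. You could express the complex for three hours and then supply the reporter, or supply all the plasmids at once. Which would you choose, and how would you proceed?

**Model answer.** The first format builds in an optimisation before there is any positive result to optimise. An untested refinement may suppress a signal, and without a working baseline, that loss looks just like a lack of activity.

Pre-expression is the refinement here. It benefits Cascade, but can eliminate repression by Ligilactobacillus salivarius Csm through an unknown mechanism. The staphylococcal complex may differ, but it too might be wrongly rejected.

I would supply everything at once, with effector plasmid at 1 nM and reporter at 0.5 nM, and read for 16 hours at 29°C. My guides would target early parts of the transcript, since late sites may give no repression even with an active complex. I would consider pre-expression only after running a successful guide on both schedules, each with its own nontargeting control.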